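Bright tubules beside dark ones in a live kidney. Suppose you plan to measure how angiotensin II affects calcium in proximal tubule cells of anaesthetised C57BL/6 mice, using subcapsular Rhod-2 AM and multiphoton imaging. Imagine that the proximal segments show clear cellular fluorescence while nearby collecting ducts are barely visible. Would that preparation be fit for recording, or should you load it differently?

This pattern is expected. Rhod-2 AM given beneath the capsule hardly labels collecting ducts, with or without sulfinpyrazone. That matters when duct cells are the target. They need 10 µM dye delivered by micropuncture at 5–10 nl/min for 15–20 minutes, and their spontaneous peaks of around threefold must be separated from drug effects using a baseline of equal duration and vehicle controls.

Your measurement comes from proximal tubule cells, for which subcapsular loading is an established route. Dim ducts next to them take nothing away from that signal. Continue as follows.

1. Exteriorise the kidney under anaesthesia and hold it steady without obstructing its blood supply. Keep the animal warm and the kidney moist.
2. Make the subcapsular injection according to your normal protocol, and allow the usual time for uptake and de-esterification.
3. Identify proximal segments by their brush border and characteristic autofluorescence. Choose an area clear of any injection damage.
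4. Confirm that the dye signal lies within the proximal cells and that the tubules remain open. Assess loading from these cells alone.
5. Set laser power and detector gain so that a rise will not saturate the image, and keep both fixed.
6. Record a baseline, give angiotensin II and continue through the planned response period. Use identical timing and injection volume for vehicle animals.
7. Correct for movement and draw measurement regions within proximal cells. Subtract background, then divide by the background-subtracted resting fluorescence to obtain F/F₀.
8. Apply a suitable positive control at the end before interpreting a flat trace as a lack of response.
9. Average the results within each animal and compare treated mice with controls.

There is no reason to add dye or puncture tubules to brighten a segment you will not analyse. Keep the subcapsular route and record from this preparation.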